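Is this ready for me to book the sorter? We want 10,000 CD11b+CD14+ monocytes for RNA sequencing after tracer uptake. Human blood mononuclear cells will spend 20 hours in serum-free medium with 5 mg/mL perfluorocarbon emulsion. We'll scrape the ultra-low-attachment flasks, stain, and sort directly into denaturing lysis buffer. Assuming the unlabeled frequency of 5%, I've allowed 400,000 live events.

RNA decay after sorting would worry most people, but your lysis buffer deals with that. I'm more concerned that your arithmetic has every cell type leaving the flask equally well. Separations shortchange whatever favors the discarded side. In tea testing, adding water lowers alkaloid signals, probably because the compounds enter a layer nobody keeps.

For you, that layer may be monocytes stuck to plastic, though internalized CD14 is another unproven explanation. You could end up sequencing a small, atypical remnant.

Hold the booking. Overnight labeling can make measured monocytes 8- to 17-fold rarer, even with scraping and undiminished viability. Data are sparse, but assume 5–12% of baseline and allow four million live events. First pilot monocyte recovery itself, comparing absolute yields from labeled and unlabeled cultures across several donors. If it is poor, attribute the expression profile only to the cells recovered.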